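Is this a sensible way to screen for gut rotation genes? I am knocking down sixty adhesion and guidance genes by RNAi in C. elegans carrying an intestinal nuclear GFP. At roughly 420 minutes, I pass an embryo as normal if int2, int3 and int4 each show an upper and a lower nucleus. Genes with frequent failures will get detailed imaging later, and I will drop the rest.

You could discard your best genes. Unrotated cells can hold their nuclei dorsally and ventrally, so nearly complete failure can look mild, and rechecking hits never recovers what you dropped. Screen with intestinal and general membrane reporters in different colours. Reslice confocal stacks transversely and locate the midlines from the ventral neurons and dorsal hypodermis. Pass a ring only if both cell boundaries have left those midlines in the same rotational direction, producing dorsal and ventral cells. To catch backward turns, track the original right cell from before rotation.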